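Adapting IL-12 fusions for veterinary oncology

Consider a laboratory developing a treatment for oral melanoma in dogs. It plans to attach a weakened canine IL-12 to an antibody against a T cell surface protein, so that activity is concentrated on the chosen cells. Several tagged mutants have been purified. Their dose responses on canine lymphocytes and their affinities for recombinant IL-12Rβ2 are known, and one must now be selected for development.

The deciding measurement is binding to intact cells. Antibody anchoring replaces lost attachment, and a mutant that looks feeble in both existing assays may still attach through IL-12Rβ1. Stain activated canine T cells bearing both chains with graded doses of each unfused mutant and wild type, detect the tag, and correct for staining of receptor-negative cells. Prefer mutants whose attachment is largely gone but whose signaling survives at high doses. Because the principle has narrow support, from mouse and human proteins, verify it by comparing the EC50 values of targeted and irrelevant-antibody fusions.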